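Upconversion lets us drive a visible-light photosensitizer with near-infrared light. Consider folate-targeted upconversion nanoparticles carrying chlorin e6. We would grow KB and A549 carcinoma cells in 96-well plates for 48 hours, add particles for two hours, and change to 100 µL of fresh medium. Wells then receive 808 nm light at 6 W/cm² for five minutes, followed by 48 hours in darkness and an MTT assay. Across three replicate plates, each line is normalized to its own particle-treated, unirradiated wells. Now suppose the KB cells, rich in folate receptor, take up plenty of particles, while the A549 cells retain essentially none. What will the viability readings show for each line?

MTT reports how much dye the cells in a well can reduce, so I need to ask what irradiation could change besides chlorin photochemistry. Normalizing to particle-treated dark wells already accounts for dark toxicity and for the two lines' different metabolic rates.

My first concern is heat, since 6 W/cm² puts about 1.9 W onto a 0.32 cm² well, and hot medium would kill cells with no particles at all. But water absorbs only about 0.02 per centimetre at 808 nm. Through 3 mm of medium, that captures roughly 0.6% of the light, or 12 mW. Over five minutes, this could warm 100 µL by about 9°C with no losses, and more realistically by a few degrees as heat passes into the plate. Killing cells so quickly would need temperatures in the upper forties or above, so I don't expect it. Phenol red and clear polystyrene add little absorption here. At 980 nm, where water absorbs about twenty times more strongly, my answer would be different.

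Could the particles distort the colour measurement instead? Chlorin absorbs comparatively weakly near 570 nm, little remains after the medium change, and the dark wells received the same amount. It would have to rival the formazan absorbance to mislead me, which is unlikely.

That leaves the intended route. In KB cells, retained particles convert the near-infrared light and excite chlorin e6, producing singlet oxygen that damages the cells containing them. In A549 cells, the medium change has removed essentially all the sensitizer, so they experience little more than mild, brief warming.

I expect KB viability to fall clearly below its unirradiated control, by an amount that depends on loading and upconversion efficiency, while A549 stays near 100%. Irradiated particle-free wells would confirm that the light alone is tolerated by both lines.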